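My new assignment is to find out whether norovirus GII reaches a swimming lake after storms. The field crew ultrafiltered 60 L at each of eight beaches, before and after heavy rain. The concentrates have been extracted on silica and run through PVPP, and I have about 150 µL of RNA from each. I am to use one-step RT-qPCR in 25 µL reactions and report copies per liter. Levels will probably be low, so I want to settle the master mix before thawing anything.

Most people would add BSA and trust the columns. But concentrated humics can get through both columns, and BSA may recover a cycle or nothing. Diluting tenfold costs about 3.3 cycles, which I can hardly spare.

So I will also include T4 gene 32 protein (gp32), which probably supports reverse transcription and might recover five or more cycles. For 100 reactions, the bulk mix gets 6.25 µL of 10 mg/mL gp32 and 50 µL of 20 mg/mL non-acetylated BSA, giving 25 and 400 ng/µL. Each well takes 5 µL of template, and standards get the same mix.

This recipe has little evidence behind it, and it does not help in every lab. On one plate, I will test neither protein, each alone and both, in triplicate, using storm extracts and water spiked with GII RNA. I will keep whichever mix gives the fewest failures and smallest delay, after accounting for native virus.

Every sample still needs its own GII spike, since a surrogate can understate inhibition. Beyond about two cycles of delay, I will dilute or repurify, and call persistently inhibited negatives inconclusive.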